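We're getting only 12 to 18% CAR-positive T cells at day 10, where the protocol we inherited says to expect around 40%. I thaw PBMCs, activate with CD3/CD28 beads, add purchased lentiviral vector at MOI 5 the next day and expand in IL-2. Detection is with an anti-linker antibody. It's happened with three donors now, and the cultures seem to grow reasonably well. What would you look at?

I'd look first at the vector's effective titre. Three donors with similar results and decent growth point to something shared, and MOI 5 based on a supplier's cell line titre can be much less on primary T cells. If the titre came from p24 or RNA copies, the gap can be larger still. Check the method and whether the lot has changed, then try MOI 5, 10, 20 and 40 from a fresh aliquot, avoiding refreezing.

Next is contact between vector and cells, a detail that inherited protocols often lose. Transduce in a small volume at about 1 million cells per mL, and compare your usual method with spinning at 800 to 1,000 g for 60 to 90 minutes at 32°C, using RetroNectin or LentiBOOST.

Activation could also be lagging, because thawed PBMCs recover slowly and monocytes engulf beads. Most T cells should be enlarged and CD25-positive when the vector goes in. If they aren't, rest them overnight after thawing, enrich T cells, use one to three beads per T cell and try transducing at 48 hours.

Staining is the quickest cause to exclude, so check that on your current cultures. Confirm that the antibody matches your linker, since G4S and Whitlow reagents aren't interchangeable. Remove the beads, gate on live CD3 cells and compare with labelled target antigen, using untransduced cells as the negative. A dim smear suggests undercounting. Vector copy number helps too: about 0.2 per cell fits poor transduction, whereas 1 or more suggests an expression or detection problem.

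For the next run, test the doses with and without the enhanced transduction in one donor, and stain on days 5 and 10. If positivity starts high and falls, suspect tonic signalling or fratricide, though early staining can include carried-over protein. If it stays low throughout, run a trusted GFP vector alongside. Good GFP transduction would justify requesting another CAR lot, and you can sort positive cells in the meantime.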